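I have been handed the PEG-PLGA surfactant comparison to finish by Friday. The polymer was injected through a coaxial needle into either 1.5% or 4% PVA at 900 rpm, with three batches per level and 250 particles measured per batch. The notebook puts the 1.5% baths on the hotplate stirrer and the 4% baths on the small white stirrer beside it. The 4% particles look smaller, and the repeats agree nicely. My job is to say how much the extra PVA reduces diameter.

My first thought is a t-test, but what would it test? Every change in PVA was also a change of stirrer, and two models at one setting can give diameters about a third apart. That could be my whole effect, however well the trend fits theory.

Do the tight repeats help? No, because each trio shares its machine's bias. I could argue that diameter goes roughly as 1/rpm and neither dial can be that far off, but the dial doesn't measure the agitation in the beaker.

So I need new batches. At minimum, I'll make three at 1.5% on the white stirrer, keeping the vessel, bar and needle the same. If time allows, I'll also make three at 4% on the hotplate and fit log(mean diameter) = PVA + stirrer + interaction, with one value per batch. Then I can check the PVA effect within each machine.

I can't borrow a correction, since the evidence is too thin even to say which stirrer should give larger particles. Until the repeats are done, my summary will list the sizes and say that both factors changed.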